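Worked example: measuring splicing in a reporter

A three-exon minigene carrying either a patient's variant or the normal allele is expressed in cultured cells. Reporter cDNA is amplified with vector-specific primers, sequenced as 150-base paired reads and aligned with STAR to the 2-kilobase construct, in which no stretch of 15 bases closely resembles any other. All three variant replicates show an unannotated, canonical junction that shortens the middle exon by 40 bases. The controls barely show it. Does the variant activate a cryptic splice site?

A spliced aligner can invent an intron when two similar sequences lie near each other in its reference. An unspliced read that mismatches one copy may score better when divided between the two, and the resulting junction can be canonical and reproducible. This is common in libraries rich in intronic or transposon RNA, where junctions should be screened for similar flanks and high genomic copy number.

Here, however, the reads come from a construct with no internally similar stretches and are aligned to that construct alone. There is no second copy to jump to, so such a screen would add nothing.

Proceed with the ordinary analysis. Retain uniquely mapped reads with good overhangs on both sides of the junction. For each replicate, divide the reads supporting the new junction by all reads supporting it or a competing junction, and compare the alleles. Remember that PCR can favor shorter products, which makes the proportions approximate. Consistent use of the junction in the variant supports activation of a cryptic site in this reporter.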